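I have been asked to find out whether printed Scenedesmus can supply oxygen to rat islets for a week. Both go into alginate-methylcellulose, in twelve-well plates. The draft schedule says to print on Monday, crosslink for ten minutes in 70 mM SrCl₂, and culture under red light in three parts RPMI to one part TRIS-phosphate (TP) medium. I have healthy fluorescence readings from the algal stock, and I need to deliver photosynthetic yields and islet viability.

As soon as the strontium comes off, I must submerge each construct in TP for five minutes, and only then change to the blend. Following the draft could kill the algae over several days, however compatible the ingredients seem, and Monday's prints would still look fine. A quick rinse helps little, so I will set a timer.

The islets share that soak, so my TP needs 0.75 g/L sodium nitrate in place of ammonium chloride. Strontium phosphate precipitation is no reason to hesitate, since TP has less phosphate than RPMI. I won't substitute buffer, because nobody knows why the soak works or whether buffer would do.

The evidence covers just one strain, so I will run soaked, unsoaked and TP-only algal prints. On days one, four and seven, I will note greening and calculate Y(II) = (Fm′ − F)/Fm′ from steady fluorescence in the light, F, and the saturating-pulse maximum, Fm′. Recovery can take four to seven days, so a weak early reading calls for a dissolved oxygen check. I will also stain soaked and unsoaked islets for viability, since their insulin stimulation index could hide heavy losses.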